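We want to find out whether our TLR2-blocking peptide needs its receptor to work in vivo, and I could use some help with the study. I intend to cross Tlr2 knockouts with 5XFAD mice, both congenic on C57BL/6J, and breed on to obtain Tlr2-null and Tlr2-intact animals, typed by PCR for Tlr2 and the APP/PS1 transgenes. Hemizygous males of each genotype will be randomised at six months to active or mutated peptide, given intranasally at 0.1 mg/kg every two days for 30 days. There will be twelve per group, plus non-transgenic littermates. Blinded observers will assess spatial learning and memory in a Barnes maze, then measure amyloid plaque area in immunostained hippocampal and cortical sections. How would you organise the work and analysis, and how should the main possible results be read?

Let's draw four 5XFAD groups, with Tlr2 intact or null and peptide active or mutated. Our question is whether the peptide's benefit shrinks when the receptor is absent, so the main test is the genotype-by-treatment interaction, with Barnes errors as the primary outcome and plaque area per mouse as support.

First we need the animals. Tlr2 and the 5XFAD insertion both lie on chromosome 3, so we shouldn't budget on independent assortment. They are far apart, though, and should recombine in very roughly a third of meioses. We can backcross transgenic heterozygotes to knockouts, identify recombinants by PCR, and breed on through Tlr2 heterozygotes to get null and intact littermates. That costs extra pups without undermining the comparison. We keep the transgene coming from the same parental sex, include non-transgenic mice of both Tlr2 genotypes, and balance treatment across litters and testing days.

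Next we ask whether the knockout leaves anything to improve. If lifelong TLR2 loss nearly abolished the disease, the peptide would look inactive whatever its target. With pathology this aggressive, substantial plaque should remain at seven months, although the memory deficit could shift. Our mutated-peptide nulls, compared with non-transgenic nulls, show directly how much room is left.

So we can go ahead with this design. If active peptide improves memory and lowers plaques in intact mice, but does little in nulls that still have disease, and the interaction supports that difference, we conclude that it needs TLR2. Similar benefit in both genotypes points to a TLR2-independent action, while a smaller benefit in nulls suggests partial dependence, which twelve per group may resolve only loosely. If nulls already perform normally, the maze cannot answer the question and we rely on plaques. If intact mice show no benefit, we have no effect whose dependence we can test.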